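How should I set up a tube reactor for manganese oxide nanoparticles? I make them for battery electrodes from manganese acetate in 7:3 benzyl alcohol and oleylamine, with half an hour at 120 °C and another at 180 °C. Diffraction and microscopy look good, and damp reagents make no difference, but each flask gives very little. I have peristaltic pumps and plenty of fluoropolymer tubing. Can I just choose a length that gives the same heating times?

Most people match the flask times and pump the mixture straight through, but particles forming in a slow, narrow stream are liable to block it. Try adding a water stream and allowing it to boil. The steam is thought to drive the organic droplets forward and clear the channel while they go on reacting. Leave off the back-pressure regulator, since suppressing boiling may lose that benefit.

This has been shown for ceria only, so treat these settings as a starting point.

1. Make up about 0.05 M precursor in your solvent mixture.
2. Feed it at 2 mL/min into an unheated T-fitting, with water entering at 1.5 mL/min.
3. Follow with 1 mm bore tubing, using 3 m at 120 °C, 3 m at 180 °C and 3 m to cool.
4. Fasten the open end in a vented receiver behind a shield in the fume hood.
5. Look for particles in the lower phase beneath the emulsion, and wash them with ethanol and cyclohexane.
6. Time a tracer through the hot system. The nominal time, πr²L/Q for inner radius r, length L and total flow Q, is about 40 seconds per zone, but boiling invalidates it. Lengthen the heated coils if yield is poor, without assuming you need the full half hour.
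7. Calculate theoretical output as manganese concentration times precursor flow times oxide mass per mole of manganese. Use thermogravimetry to subtract water and surface residues from your powder mass before comparing.
8. Collect timed fractions to confirm steady output, and inspect the tubing, as fouling over long runs is unknown.
9. Compare phase, diffraction line widths and micrographs with a flask control. Ceria keeps its shape but roughly doubles in size, and your oxide may respond differently.

Your recipe's tolerance of moisture is encouraging. I would not assume this works with water-sensitive precursors, volatile or water-miscible solvents, or chemistry that needs exact timing.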